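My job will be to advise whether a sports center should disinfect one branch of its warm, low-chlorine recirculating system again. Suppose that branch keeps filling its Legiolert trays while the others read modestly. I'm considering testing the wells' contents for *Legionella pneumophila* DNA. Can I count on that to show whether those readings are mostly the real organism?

Color cannot prove what grew. False positives can saturate one location while others read truly, prompting needless disinfection. That pattern is known from one copper-silver-treated PVC loop's port, so here it's a risk.

Yes, qPCR answers my question, provided a spiked aliquot amplifies, though it won't correct the concentration. Before discarding trays, I'll test five to ten random positive wells each, from every location initially and whenever results are saturated, surprising or decisive.

If wells consistently confirm, I'll act on the readings. Otherwise, I'll keep confirming and advise from plates and confirmed results.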